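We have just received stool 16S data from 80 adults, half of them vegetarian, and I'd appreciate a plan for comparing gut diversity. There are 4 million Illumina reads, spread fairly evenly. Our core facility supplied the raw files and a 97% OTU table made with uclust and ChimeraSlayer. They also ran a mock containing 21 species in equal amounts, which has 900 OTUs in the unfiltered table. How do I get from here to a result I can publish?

Expect to rebuild that table, because the choice of pipeline will matter most. Uclust can turn a simple mock into hundreds of OTUs, and it inflates stool diversity too. You could force the mock down to 21 with a steep abundance cutoff, but its members are all plentiful and many gut species are not. Such a cutoff can cost you about half your observed stool richness.

First, make sure PhiX and other non-16S sequences were taken out before clustering and chimera screening.

Second, filter lightly. Remove OTUs with fewer than three reads overall, and then those below 0.00005 × total reads, or about 200 for you.

Third, examine the mock. Find its 21 species, and compare successive stretches of the other sequences with their references. A sequence that switches from one parent to another is a chimera that slipped through. One shared with the stool libraries may be a contaminant. If several times 21 OTUs remain, raise any contamination with the facility and process the raw files with UPARSE, mothur or a denoiser, which usually leave far fewer artefacts. Repeat the light filtering afterwards.

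Fourth, have someone conceal the diets, and tabulate what each participant and the mock retain at 50, 100, 200 and 400 reads. At 200, an organism unique to one person needs about 0.4% of that person's reads. Go lower if credible organisms, abundant in only a few people, are being lost. Otherwise keep the default.

Fifth, calculate the fraction of mock reads that came from elsewhere. This estimates leakage, which whole-table filtering cannot cure, and shows how cautiously to read faint detections.

Last, subsample everyone to the same depth and compare diets under each threshold. Present the richness values as relative to your own protocol.

Labs disagree about whether a light filter is sufficient. To find out for yours, resequence the mock and a few stool extracts on another run and see how well they agree.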